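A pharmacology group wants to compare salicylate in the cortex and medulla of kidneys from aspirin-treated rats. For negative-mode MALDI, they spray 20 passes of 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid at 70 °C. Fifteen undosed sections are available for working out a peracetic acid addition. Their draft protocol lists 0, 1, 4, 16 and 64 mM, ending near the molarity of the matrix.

The spacing can be derived from the width of the response. Norharmane here is about 60 mM, but trouble begins far below that. Salicylate intensity follows crystal texture, which is finest near 5 mM additive and coarsens with excess. There is little benefit at 1 mM and already a net loss at 10 mM.

For a series with step factor r, the number of intervals between 5 and 10 mM is ln 2/ln r. Fourfold steps give half an interval, so finding the peak depends on luck. The draft's 4 mM might help, but neither neighbor would locate the optimum. Requiring two intervals gives r ≈ 1.4, suggesting 3.5, 5 and 7 mM, with 2 mM and plain matrix added for comparison.

Assign three sections to each, spotting identical volumes of 1 mM salicylate and drying them before spraying. Express mean m/z 137.02 intensity relative to plain matrix. Use polarized light to confirm small, evenly distributed crystals on the kidney itself. Accept only gains exceeding the replicate spread, and go lower when undecided. The window's edges are not well mapped.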